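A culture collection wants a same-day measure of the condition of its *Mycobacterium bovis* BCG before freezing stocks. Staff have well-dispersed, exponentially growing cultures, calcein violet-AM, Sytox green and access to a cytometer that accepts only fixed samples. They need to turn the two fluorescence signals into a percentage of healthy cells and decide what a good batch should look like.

The customary approach sets quadrants on unstained cells and attributes a mediocre live fraction to the waxy wall or the fixative. Its flaw is that this explanation can conceal a gating error.

Consider where the light comes from. An unstained cell's green signal is its autofluorescence, A. An intact cell exposed to Sytox gives A + B, where B is dye background. A damaged cell gives A + B + D, where D comes from dye reaching its DNA. A cutoff just above A can therefore detect B as though it were D. If a fraction f of healthy cells crosses that cutoff, then:

Apparent live fraction = true live fraction × (1 − f).

Cutting off a third of the cluster turns a healthy batch into one reading about 60%. The boundary must lie above A + B, which only stained live cells reveal. The procedure follows:

1. Label while esterases are active. Freshly reconstitute a calcein violet-AM vial in 25 µl DMSO. Give 100 µl of dilute culture 0.5 µl of this, plus 0.2 µM Sytox, for one hour at 37°C away from light.
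2. Spin for two minutes at about 2,900 × g, then fix for 30 minutes in buffered 4% formaldehyde, with inactivation validated locally.
3. Collect calcein using 405 nm and 450/50, and Sytox using 488 nm and 530/40.
4. Set the calcein threshold on unstained cells, keeping over 95% double-negative.
5. Wrap the live polygon around the dual-stained, untreated cluster and the dead polygon around stained, heat-killed cells. The upper remainder is double-positive.
6. Examine single stains for spillover, and verify blends of 0, 25, 50, 75 and 100% killed cells.

No large loading or fixation correction is needed in growing *M. tuberculosis*, which reads about 90–95% calcein-only and 0–5% Sytox-only. Start from that expectation, but verify it on young BCG cultures, since its basis is a single tuberculosis strain. If a batch reads low, examine gating and age first.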